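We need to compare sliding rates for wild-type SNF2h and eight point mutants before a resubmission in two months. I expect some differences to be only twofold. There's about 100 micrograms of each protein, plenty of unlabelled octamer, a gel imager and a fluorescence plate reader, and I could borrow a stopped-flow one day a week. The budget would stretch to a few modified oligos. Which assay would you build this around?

I'd build it around a native gel sliding assay with fluorescently end-labelled DNA. It works with your unlabelled octamer, needs little development and can resolve twofold differences with good time courses. It also spares protein: 100 µg is about 0.8 nmol, or roughly 40 reactions of 40 µl at 500 nM.

- Make one large batch of end-positioned 601 nucleosomes with a 60 bp linker, using a PCR primer carrying a dye your imager reads.
- Start with 20 nM nucleosomes, 500 nM SNF2h, 70 mM KCl and 3 mM magnesium chloride at pH 7.5 and 25 degrees, initiating with 1 mM ATP. Check each protein at double the concentration, since a faster rate means binding isn't saturated.
- Quench eight to ten aliquots between 15 seconds and 30 minutes into excess ADP and competitor plasmid, and run them on 5% native gels. Add quench before ATP once to prove it works.
- Fit loss of the end-positioned band to an exponential. Run at least three independent replicates with wild type alongside, and report rate ratios with confidence intervals.

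Pilot with wild type first. If it's half finished before your second time point, lower the temperature for the whole set. Lowering ATP also works, but mixes ATP affinity into the comparison. Freeze single-use aliquots and compare all nine stocks on one Coomassie gel, because handling and concentration errors can mimic a modest defect.

If the bands are hard to quantify, switch to restriction accessibility, using a site that sliding exposes and enough enzyme that cutting isn't limiting. A plate reader assay with both dyes on the DNA is better for screening many conditions, but validating it could cost weeks. I'd use the stopped-flow only if rates remain too fast to sample by hand, since one session could consume most of a prep.

Allow two weeks for substrate and pilots and three for measurements, leaving the rest for repeats and writing.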